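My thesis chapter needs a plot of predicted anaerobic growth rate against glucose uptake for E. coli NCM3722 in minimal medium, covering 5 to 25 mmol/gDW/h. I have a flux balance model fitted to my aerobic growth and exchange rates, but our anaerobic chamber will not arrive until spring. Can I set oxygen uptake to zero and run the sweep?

You need to swap out the ATP maintenance parameters before running it. An aerobic fit assigns all unexplained ATP to maintenance, giving a total near 70 mmol/gDW/h in fast growth. The anaerobic total is near 20 and almost flat across growth rates. Keeping your values could depress the upper end of the curve by a third to a half.

Set the maintenance reaction's lower bound to 20 mmol/gDW/h and the biomass reaction's growth-associated maintenance near zero. Edit ATP, water, ADP, phosphate and protons together, leaving building-block ATP intact. Do not add the old growth-associated cost back, since the 20 already pays for protein polymerization. Close oxygen, run the sweep, and vary both parameters to draw a sensitivity band.

Mark the low end as unreliable. At about 2.5 ATP per glucose, maintenance alone takes roughly 8 mmol glucose/gDW/h, so your lowest uptakes will be infeasible.

Laboratories do not all agree on this pattern. When the chamber arrives, refit both parameters from several growth rates and check against acetate, ethanol and formate rates left out of the fit.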